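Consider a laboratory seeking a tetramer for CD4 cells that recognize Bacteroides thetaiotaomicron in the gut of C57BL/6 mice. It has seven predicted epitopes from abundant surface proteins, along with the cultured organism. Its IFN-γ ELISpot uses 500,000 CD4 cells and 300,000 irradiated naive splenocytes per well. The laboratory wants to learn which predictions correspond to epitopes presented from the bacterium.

Expected spots are roughly N × f × p + b, where N is CD4 cells plated, f is the fraction specific for the epitope, p is their probability of responding, and b is background.

Bacterial immunization probably divides the response among many epitopes, keeping f small. If f were one in 100,000, even perfect stimulation would add just five spots. A negative result would therefore say little.

To raise f, immunize each group with one peptide in adjuvant. However, peptide recall bypasses processing, so it now proves only immunogenicity. To make p depend on processing, add separate wells containing whole killed bacteria.

Harvest on day 12 and calculate, for each recall antigen:

D = (antigen spots − no-antigen spots) in immunized mice − (antigen spots − no-antigen spots) in adjuvant-only mice.

The second term removes responses unrelated to peptide priming. Require positive D for both peptide and bacteria, titrating bacteria for the clearest separation.

The actual sensitivity gain is unknown, and bacterial priming may still reveal dominant epitopes. Whether colonization raises f needs a final test: tetramer staining in colonized and sham-treated mice.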